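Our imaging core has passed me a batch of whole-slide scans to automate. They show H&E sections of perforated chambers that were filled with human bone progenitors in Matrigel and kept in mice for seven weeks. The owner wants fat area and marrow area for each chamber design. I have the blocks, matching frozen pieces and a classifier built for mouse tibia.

Normally I would let the software score bright discs as fat and dense nuclei as marrow, but here it would also accept gel pockets and inflammatory infiltrate. My labels need verifying first. I will request perilipin on neighboring sections and Oil Red O on the frozen pieces, each with a matched fat control. The fat class requires stained rims and supporting lipid, while spaces lacking both become "probable matrix," provided the controls stain. Dense regions earn a "marrow-like" label only where I see sinusoids, megakaryocytes and developing blood lineages resembling native marrow.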